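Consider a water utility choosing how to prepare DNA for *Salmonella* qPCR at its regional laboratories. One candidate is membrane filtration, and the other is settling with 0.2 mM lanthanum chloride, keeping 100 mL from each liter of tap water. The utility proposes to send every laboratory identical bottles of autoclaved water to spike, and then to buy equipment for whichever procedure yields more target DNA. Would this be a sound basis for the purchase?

Autoclaving can flatter flocculation, because lanthanum that captures most cells in autoclaved water may give no enrichment in ordinary tap water. Adding 20 mM sodium bicarbonate beforehand raises capture, though for heavily spiked *Salmonella* Typhimurium only a quarter to a half ends up in the floc. How well this transfers between supplies is unknown. Each laboratory should therefore spike its own non-autoclaved water and run duplicate liters by filtration and by flocculation with and without bicarbonate. Base the purchase on the target copies recovered per liter in those runs, choosing a procedure that meets the required detection limit.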